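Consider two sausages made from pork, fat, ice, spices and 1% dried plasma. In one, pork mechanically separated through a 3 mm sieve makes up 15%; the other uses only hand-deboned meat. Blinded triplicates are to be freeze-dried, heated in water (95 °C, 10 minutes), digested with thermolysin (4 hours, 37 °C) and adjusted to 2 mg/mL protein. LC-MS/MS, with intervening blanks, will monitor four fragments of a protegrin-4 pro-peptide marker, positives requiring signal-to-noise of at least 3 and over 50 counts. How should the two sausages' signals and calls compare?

The marker begins in the neutrophil lineage, where protegrin precursors are made during development in bone marrow and stored in granules. Mechanical separation presses marrow into the meat, and a 3 mm sieve does not hold back cells or their proteins. Hand deboning leaves almost all marrow behind, contributing only the few neutrophils in residual blood and tissue.

Plasma is the other possible source, since 1% powder represents roughly 10% liquid plasma. However, centrifugation removes most leukocytes before drying, leaving mainly protein released in circulation or during collection. As a rough estimate, a microgram per millilitre of plasma would contribute 0.1 micrograms per gram of sausage. Marrow holding roughly a milligram per gram, and forming a few percent of the separated meat, would contribute several micrograms. Plasma would therefore need tens of times more precursor to rival it. A smaller amount could cross a sensitive threshold, but substantial carry-through of cell contents is unlikely in ordinarily prepared plasma.

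Marker could also be lost during preparation. Freeze-drying retains it, while heating may trap some in coagulated protein. Thermolysin can digest denatured material, however, and the assay needs only a short sequence, so loss of folding or cleavage of mature protegrin from its pro-region need not remove the target. Adjustment to 2 mg/mL then scales two similar, meat-dominated digests similarly. These steps may lower recovery but should preserve the contrast, and the blanks check for carryover.

The 15% mechanically separated sausage should therefore give four clear, co-eluting fragment signals above signal-to-noise 3 and 50 counts, and be called positive in all three replicates. The hand-deboned sausage should give background or much weaker traces and most likely be called negative, despite its plasma.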